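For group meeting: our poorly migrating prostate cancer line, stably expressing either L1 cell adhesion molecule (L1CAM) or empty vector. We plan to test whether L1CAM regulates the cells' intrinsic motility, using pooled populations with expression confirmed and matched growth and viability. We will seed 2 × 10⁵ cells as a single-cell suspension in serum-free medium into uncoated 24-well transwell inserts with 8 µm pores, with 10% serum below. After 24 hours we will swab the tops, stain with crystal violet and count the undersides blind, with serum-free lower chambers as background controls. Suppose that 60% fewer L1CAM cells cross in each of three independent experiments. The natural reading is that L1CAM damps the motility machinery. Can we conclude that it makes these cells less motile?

For fewer crossings to mean lower intrinsic motility, the two populations must supply similar numbers of live cells, be counted fairly, and be equally free to enter the pores as individuals.

Matched growth and viability address the first requirement, and blind counting addresses the second. Pooling makes a clonal peculiarity unlikely, while three independent experiments support a reproducible difference. The third requirement rests only on the phrase "single-cell suspension", which describes the cells at seeding but says little about the next 24 hours.

A standard 24-well insert has an area of about 0.33 cm². A rounded cell 15 µm across covers about 180 µm², so 2 × 10⁵ cells cover roughly 0.36 cm². They will therefore blanket the membrane even before spreading, and nearly every cell will touch its neighbours.

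This matters because L1CAM binds L1CAM on adjacent cells. An uncoated membrane offers little competing attachment beyond adsorbed serum proteins and whatever matrix the cells secrete. The L1CAM cells could thus form clusters or a cohesive sheet, from which each must pull free to pass through an 8 µm pore. Such cohesion has not been measured here, but it could plausibly reduce crossing by 60% with the motility machinery unchanged.

The planned controls cannot exclude this. Clustered cells can remain viable and grow normally, and the effect would recur in every replicate. Serum-free lower chambers measure crossing without an attractant, but the cells above are just as crowded. Seeding fewer cells would reduce contact, although the endpoint would still combine attachment, chemotaxis and deformation through pores.

The explanations separate when cells have no neighbours. Damped machinery should slow an isolated cell, whereas restraint by cell–cell adhesion should disappear.

The result would therefore show that L1CAM reduces transwell crossing under these conditions, but would not establish that the cells are intrinsically less motile. That claim should be tested by time-lapse tracking of both populations, plated sparsely on the same surface in the same medium, comparing the speeds of cells that remain out of contact.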